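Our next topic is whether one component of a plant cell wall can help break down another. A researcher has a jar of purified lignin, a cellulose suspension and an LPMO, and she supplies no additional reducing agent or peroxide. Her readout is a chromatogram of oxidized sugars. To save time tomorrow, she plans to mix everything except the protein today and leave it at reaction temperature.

She should leave the jar closed until tomorrow, then combine all the ingredients, protein included, in one sitting. Lignin and cellulose that spend a warm day together can yield less oxidized sugar, although every component is still there. That is surprising, since soluble phenolics are the likely electron carriers, and it remains unexplained. Washing the soaked lignin would leave almost no activity. Treat simultaneous addition as your default, but know that support is limited and reports conflict. Before trusting an advance mix, test replicates against fresh ones, timing both from enzyme addition.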